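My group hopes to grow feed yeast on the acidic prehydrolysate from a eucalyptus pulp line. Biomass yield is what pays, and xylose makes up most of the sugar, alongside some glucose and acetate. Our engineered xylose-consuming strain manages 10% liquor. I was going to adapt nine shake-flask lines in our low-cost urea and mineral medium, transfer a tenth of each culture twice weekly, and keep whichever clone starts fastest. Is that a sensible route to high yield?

Put six of the nine lines on 10 g/L yeast extract before you start passaging. Your yield depends on xylose, which the cells reach only after the hexoses and acetate. On lean medium they may quit before then, and months of transfers could give you a hardy strain that wastes your main sugar. Enrichment lets selection act on the xylose phase, and the ability can persist when the extract is withdrawn.

Keep the other three on urea (5 g/L), KH₂PO₄ (6 g/L), K₂SO₄ (6.6 g/L) and MgSO₄·7H₂O (0.5 g/L), with trace elements and vitamins. Launch everything at 10% liquor, buffered with 50 mM potassium hydrogen phthalate, as removing acetate pushes pH upward. Top up with 20 g/L xylose until you reach 30% liquor, then with 10 g/L up to 50%.

Replace the fixed transfer volume with one calculated to give OD600 0.1 or less. A tenth of a culture at OD600 20 would restart near 2, dense enough to weather inhibitors unadapted. For a 50 mL passage, you would need at most 0.25 mL.

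Let the cultures set the schedule. Move them when growth tails off and an assay shows the xylose has been eaten. Any line repeatedly stuck at low density with xylose present should get an offshoot in yeast extract. Step toward about 90% liquor each time gains in lag and final density run out.

Finally, pick clones from all nine lines and grow them in concentrated liquor with the low-cost nutrients. This weeds out those that depend on extract. Choose by xylose remaining in that liquor and by final biomass, treating starting speed as secondary. Repeat the check if you remove vitamins or engineer in another pathway.

I can't promise this carries over to eucalyptus. The support is sparse, the ratio of lines is my guess, and aeration or seeding density could explain part of the benefit. Your mineral flasks will tell you: if they keep finishing the xylose, extract may add little.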